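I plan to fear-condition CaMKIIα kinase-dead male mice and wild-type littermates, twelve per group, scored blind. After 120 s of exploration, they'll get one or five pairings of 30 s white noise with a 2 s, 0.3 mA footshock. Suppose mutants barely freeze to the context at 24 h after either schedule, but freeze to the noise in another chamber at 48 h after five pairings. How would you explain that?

My first question would be whether the mutants find a mild 0.3 mA shock aversive, since ineffective training can look like poor memory. The noise test addresses that. If freezing rises above the pre-noise baseline after five pairings, the shock was strong enough to support a memory lasting 48 h, and the mice can express it by freezing. Those same five shocks, given to the same animals, left almost no contextual fear at the shorter delay, so insensitivity is a poor explanation.

The two tasks also make different demands. A discrete sound can be linked to shock through auditory inputs to the amygdala, whereas context conditioning normally also requires the hippocampus to build a representation of the chamber. Testing only at 24 h does not distinguish failed encoding from failed retention or retrieval.

The best explanation is that contextual memory depends heavily on CaMKIIα kinase activity, probably through hippocampal plasticity, while amygdala-based cued memory can still form through other mechanisms when training is repeated.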